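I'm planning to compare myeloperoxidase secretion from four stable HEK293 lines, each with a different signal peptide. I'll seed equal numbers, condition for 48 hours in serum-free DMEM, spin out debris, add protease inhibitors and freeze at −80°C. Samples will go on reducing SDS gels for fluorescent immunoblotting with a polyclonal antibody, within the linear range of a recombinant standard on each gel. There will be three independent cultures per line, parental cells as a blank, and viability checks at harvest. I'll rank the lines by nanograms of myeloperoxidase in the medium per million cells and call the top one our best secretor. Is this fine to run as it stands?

A quantitative immunoblot of conditioned medium would normally rank these lines adequately. The ranking could mislead if the myeloperoxidase measured differed from the amount secreted in a way that varied between lines.

Processing is one candidate. Myeloperoxidase is made as a precursor of roughly 90 kDa and can be cleaved into heavy and light chains, which separate on reducing gels. However, HEK293 cells mainly secrete the precursor, and a polyclonal antibody should reveal substantial processed material as distinct bands. The signal peptide is removed, so all four lines should release essentially the same antigen. Differences in heme incorporation would matter for an activity assay, but have little bearing on a denaturing blot.

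Loss from the medium is another possibility, since this cationic protein can stick to cells and plastic without serum. Yet the same protein in the same medium and vessels should suffer broadly similar losses, making a reversal of a clear ranking unlikely. Release from dead cells is covered by the viability checks, and cross-reacting bands by the parental blank.

Finally, stable lines can differ in transgene copy number and integration site. That would undermine a claim that one signal peptide is intrinsically superior, but the stated goal is to identify the line that secretes the most, and those differences legitimately contribute to its output.

The plan is very likely fine to run as it stands, and the top line can be called the best secretor if its lead exceeds the variation among replicate cultures.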